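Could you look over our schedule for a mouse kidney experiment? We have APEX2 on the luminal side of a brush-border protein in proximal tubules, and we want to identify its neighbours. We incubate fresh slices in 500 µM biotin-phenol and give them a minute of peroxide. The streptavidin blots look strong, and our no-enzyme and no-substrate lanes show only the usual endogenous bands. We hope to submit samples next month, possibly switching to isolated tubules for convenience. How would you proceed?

Lower the substrate until imaged biotin coincides with your brush-border bait, before submitting anything. Your present recipe could label the tubular basement membrane most strongly, and the blots would still look convincing, because distant labelling needs both APEX2 and substrate too.

1. Load slices for 30 minutes at 500, 50, 40, 20 and 10 µM, then give each 1 mM peroxide for one minute. Run the whole range, as 50 µM may still be excessive. You could also try stopping after 15 seconds.
2. Co-stain APEX2 and biotin, and measure their peak separation along lines running from the lumen through the basement membrane.
3. Calculate R = (brush-border intensity − background) / (matrix intensity − background) cell by cell. Take a condition with high R, matching peaks and consistently visible labelling.
4. Redo the series if you move to isolated tubules or another compartment, since the appropriate dose can shift.

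These starting values come from HRP in fly tissue. Applying them to APEX2 relies on shared chemistry, so let your kidney images decide.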